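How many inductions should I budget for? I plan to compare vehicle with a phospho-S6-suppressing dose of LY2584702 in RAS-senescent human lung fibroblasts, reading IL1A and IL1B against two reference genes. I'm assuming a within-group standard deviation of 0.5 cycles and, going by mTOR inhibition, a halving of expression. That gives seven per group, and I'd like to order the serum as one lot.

Your calculation takes its effect size from a treatment you won't be using. Two treatments can extinguish the same marker yet move an endpoint by very different amounts, and required replication rises with the inverse square of the effect.

The borrowed number is your halving, and seven per group would probably leave a real reduction undetected. In these cells LY2584702 lowers IL1A and IL1B only slightly despite suppressing phospho-S6, whereas knocking down either S6K lowers cytokines with phospho-S6 scarcely changed. Why remains unknown.

Budget for 20%, or 0.32 cycles, as a planning guess. For 80% power at two-sided α = 0.025 per gene, that means about 48 per group. Pairing may help: split pilot inductions between vehicle and drug, find the standard deviation s of the paired ΔCt differences, and order serum for about 9.5(s/0.32)² + 3 pairs.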